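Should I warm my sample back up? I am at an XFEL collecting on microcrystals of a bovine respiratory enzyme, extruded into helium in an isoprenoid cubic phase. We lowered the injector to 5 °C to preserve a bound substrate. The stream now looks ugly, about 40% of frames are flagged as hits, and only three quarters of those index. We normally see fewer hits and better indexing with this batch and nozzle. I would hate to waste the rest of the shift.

You are probably better off staying cold. Multiply your two numbers: 30% of all frames are being indexed. Compare that with the same product from your warm runs, because it determines when you finish.

Cubic phase can stiffen on cooling and leave the same nozzle as a broader column. Instead of being knocked off regularly by the pulses, it accumulates in blobs. The beam traverses more material, so hits can about double, and more of them contain several crystals. The indexing percentage alone therefore makes a good run look bad. Support for this explanation is still slim, so test it as follows.

1. Check the lipid's phase limits. Sharp wide-angle rings mean crystalline lipid or ice, in which case this answer does not apply. A diffuse band around 4.6 Å shows fluid chains, though it cannot prove that the phase is cubic.

2. Get video of the interaction point at both temperatures with the X-rays on. This is the key measurement, since much of the thickening appears only under the pulses. Average several dozen diameters for each and take r as cold over warm.

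3. From your warm hit fraction, compute λ = −ln(1 − H). The expected cold fraction is 1 − exp(−rλ). Look only for loose agreement, and treat your current run as the pilot that refines it.

4. Work out how many hits should be single crystals using −(1 − H)ln(1 − H)/H. At H = 0.40 this gives 77%, very near what you index. A value far below that would point toward spurious hits or harmed crystals.

5. Open some failed patterns and look for multiple lattices. If they are common, enable multi-lattice indexing. Diluting now should lose you data, as single-crystal yield keeps rising until about 63% hits.

6. Merge equally sized warm and cold subsets to see whether the extra lipid costs any quality. If they are comparable, plan the remaining shift around your 30% yield.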